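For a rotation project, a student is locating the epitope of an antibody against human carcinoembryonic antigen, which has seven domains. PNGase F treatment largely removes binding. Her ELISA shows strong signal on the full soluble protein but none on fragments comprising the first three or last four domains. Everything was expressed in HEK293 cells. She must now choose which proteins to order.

**Which domains can she exclude?**

She can exclude none. A domain can bind although its parent fragment fails, even from identical cells. The frequency is unknown, so she should test all seven beside the full protein.

**If one binds, which glycosylation sites should she remove?**

She should remove every N-linked site individually and compare titrations with wild type. Targeting only oligomannose sites could miss a required complex glycan.

**Does lost binding settle the epitope?**

No, that glycan might matter only in the fragment. She must repeat candidate knockouts, separately and combined, in the full protein.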